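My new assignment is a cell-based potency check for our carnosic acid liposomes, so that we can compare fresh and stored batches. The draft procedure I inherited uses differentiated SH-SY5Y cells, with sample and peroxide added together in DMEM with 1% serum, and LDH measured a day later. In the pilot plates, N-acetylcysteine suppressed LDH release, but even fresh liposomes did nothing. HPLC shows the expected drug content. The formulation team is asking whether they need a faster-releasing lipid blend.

I cannot blame release yet, because I have no proof that free carnosic acid would work on these plates. Its protection can vanish in DMEM with 1% serum and be strong in Neurobasal, even with simultaneous addition. N-acetylcysteine is active in both, so that control settles nothing here.

I'll keep a DMEM arm and give sister cultures phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum, starting the day before treatment. Peroxide will probably hit harder there, so I need separate titrations to reach comparable damage, plus separate toxicity checks. Each arm gets 5 µM free carnosic acid, loaded liposomes in small steps around that dose, empty liposomes and 1 mM N-acetylcysteine. After 24 hours with peroxide, I'll read LDH and WST-1 with cell-free controls.

This medium effect is unexplained and thinly documented, so I'll test the treatment-by-medium interaction myself. If free drug protects in Neurobasal and liposomes do not, release is worth investigating. If free drug fails too, I'll check my stock and the injury severity before anyone reformulates.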